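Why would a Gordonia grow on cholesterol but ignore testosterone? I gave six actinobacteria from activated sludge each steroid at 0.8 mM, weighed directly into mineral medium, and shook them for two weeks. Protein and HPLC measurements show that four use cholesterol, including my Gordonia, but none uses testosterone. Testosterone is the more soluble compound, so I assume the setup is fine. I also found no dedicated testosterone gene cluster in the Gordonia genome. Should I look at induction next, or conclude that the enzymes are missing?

Best answer: Change how you supply the steroid before pursuing either explanation. A strain that takes cholesterol unaided can still require a carrier for testosterone, despite its higher solubility. Which carrier works depends on both organism and compound. An absent gene cluster is no reason to drop the test, either, since strains can do more than their annotations suggest.

1. Find carrier levels that each isolate tolerates while growing on a familiar substrate. Reasonable starting ranges are 0.5–1.5% methyl-β-cyclodextrin and 0.05–0.5% tyloxapol. Your 0.8 mM steroid can stay.

2. Rerun every failed pair, including the two cholesterol failures, once with cyclodextrin and once with tyloxapol, in replicate. This is the step that matters most. The carriers cannot stand in for each other, so choosing just one could leave you with false negatives.

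3. For each condition, include inoculated medium without steroid and uninoculated medium with steroid, both containing the matching carrier.

4. Take net growth as protein with steroid minus protein without it. Extract the entire culture, check for metabolites, and calculate removal as 1 − (steroid in culture ÷ steroid in uninoculated control).

5. Give anything still negative an extra organic substrate that it grows on, again with no carrier and with each carrier. Some strains remove a steroid only when fed something else, and they may need a carrier as well.

6. Record the conditions with each outcome, separating growth on steroid alone, complete removal without demonstrated growth on it, and conversion to accumulating metabolites. Claim sole-carbon use only when growth and removal coincide without the extra substrate. One reproducibly successful delivery condition suffices. List the remaining negatives as not detected under your conditions.

The evidence for these carrier requirements comes from few strains, and the mechanism is unsettled, so only your own flasks will tell you which isolates are affected. No carrier will rescue one that really lacks the enzymes.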